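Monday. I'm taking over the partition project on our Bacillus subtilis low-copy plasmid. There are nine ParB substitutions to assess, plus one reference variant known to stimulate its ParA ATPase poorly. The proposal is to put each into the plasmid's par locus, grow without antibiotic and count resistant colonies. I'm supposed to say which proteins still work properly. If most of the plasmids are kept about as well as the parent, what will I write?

I could write that the plasmid tolerates those changes, but protein function would remain unresolved. In E. coli mini-F, SopB variants with poor ATPase stimulation cause little extra loss from their own locus. They raise loss hundreds of times when the operon is on a separate plasmid giving about tenfold the native protein level. Whether that carries over to Bacillus is unsettled, so I'll build both layouts and let my reference variant show whether the second one is informative.

First, I'll make the native-locus mutants as proposed. They give the real stability of the natural plasmid.

Second, I'll clone each parAB operon, with its ribosome-binding site, into a compatible low-copy vector. The mini-F arrangement uses pSC101 and an unrepressed lac promoter, so I need Bacillus equivalents, with similarly raised expression as my starting point. I won't settle for swapping the promoter in place, since a constitutive promoter in cis leaves the mini-F defects hidden.

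Third, I'll make a test plasmid that keeps the centromere but has no parAB or functional killing system, and combine it with each supplier.

Fourth, I'll pregrow with selection for both plasmids, then dilute into a suitable minimal medium without selection for the test plasmid, starting at 37°C. Timed samples go onto LB and are replica-plated to selective agar. With retaining fractions F₀ and F separated by g generations, loss per generation is 1 − (F/F₀)^(1/g). I need at least three assays, with wild-type, partition-free and native-locus controls, and a ParA immunoblot.

I'm looking for wild type to hold the test plasmid fully stable, and for the reference variant to sit further from wild type than it does at the native locus. If either fails, I'll measure protein levels and try adjusting expression first. I'll build those two suppliers this week and, once they pass, rank the nine with that setup.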